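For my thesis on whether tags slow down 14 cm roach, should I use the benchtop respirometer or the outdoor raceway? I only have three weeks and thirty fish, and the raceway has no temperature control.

Use the benchtop unit, since temperature swings in the raceway could hide a modest tag effect. Look for a working section of roughly 12 by 12 by 56 cm or more and a top speed above about 1 m/s. That gives four body lengths for bursting and keeps the fish below 5% of the cross section. These are precautionary sizes for roach, but tighter sections can restrict swimming and lower speeds even after a blocking correction. You can skip oxygen measurements, as critical swimming speed (Ucrit) answers your question.

Use two fish for practice, watching for cramped tail beats or bursts cut short, then randomly assign 14 to tagging and 14 as controls, balanced for length. Give controls the same anaesthesia and handling. Swim each fish before and after treatment and compare the changes between groups, which removes much of the individual variation and any bias they share from a slightly tight tunnel. That makes 56 trials, or 14 long days at four a day. Stagger tagging so that every fish gets the same recovery, say five days, and report it as a short term effect.

Fast them for 24 hours, test at holding temperature, and allow an hour to settle at 0.5 body lengths per second. Then add one body length per second every ten minutes until fatigue. If time slips, swim each fish only after treatment, accepting that you'll detect only larger effects.

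The raceway is better if the tunnel is too cramped or you mainly care about sprint speed. In that case, alternate tagged and control fish and log temperature for every run.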